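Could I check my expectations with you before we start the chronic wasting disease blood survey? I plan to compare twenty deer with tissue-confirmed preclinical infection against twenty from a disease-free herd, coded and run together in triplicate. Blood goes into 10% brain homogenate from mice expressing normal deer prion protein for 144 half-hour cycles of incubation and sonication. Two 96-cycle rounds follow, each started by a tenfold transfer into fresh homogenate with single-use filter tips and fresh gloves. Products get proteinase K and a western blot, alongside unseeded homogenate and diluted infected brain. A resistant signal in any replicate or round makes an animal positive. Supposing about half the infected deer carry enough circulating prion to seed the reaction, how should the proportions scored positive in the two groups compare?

Let's follow a prion seed from the blood into the tube. For 72 hours it sits among normal deer prion protein, growing during each incubation and breaking into new seeds at each sonication. Blood components may slow it initially, but we are supposing that about half the infected deer supply enough seed to get going. A tenth of the product then enters fresh substrate for 48 hours, and this happens again, diluting the blood a hundredfold. The aggregates easily survive these waits and transfers, and their cores survive proteinase K.

That durability raises the question of carryover. Once a positive tube is opened, a stray droplet could seed its neighbour, and our any-replicate rule would count it. How often would that have to happen? With three tubes per animal, a 1% false-positive chance per tube over the whole run gives about 3% per animal, or less than one deer in twenty. Making half the healthy herd positive would take about 20% per tube. With single-use filter tips and fresh gloves, that is implausible short of leaking caps or a contaminated reagent, which the unseeded tubes should reveal. Spinning tubes down before opening and handling the brain controls last reduces the risk further.

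Now let's follow a normal prion protein molecule in a tube with no seed. It experiences a week of warmth and sonication, but spontaneous conversion is rare over three rounds under standard conditions. It should remain protease-sensitive and disappear on digestion. Any that escapes digestion would generally lack the downward size shift seen in the infected-brain control.

We should therefore expect about ten of the twenty infected deer to score positive, with roughly six to fourteen being ordinary sampling variation, against none or perhaps one of the disease-free deer. Many positives may appear only in later rounds or in some replicates. The plan should separate the groups clearly, although a negative blood result will not clear an individual animal.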